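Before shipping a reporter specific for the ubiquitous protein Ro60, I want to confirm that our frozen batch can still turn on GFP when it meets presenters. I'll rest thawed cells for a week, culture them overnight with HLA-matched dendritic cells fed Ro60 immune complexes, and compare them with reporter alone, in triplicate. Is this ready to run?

Thawing stress would be most people's concern, but a week's rest allows for that. More interesting is that you're supplying something the cells also make, which can hide the effect of an addition. A nitric oxide donor barely moves neurons in snail ganglia, probably because the tissue's own output saturates them. Similarly, dendritic cells may present their own Ro60, so that a good reporter shows little rise over unloaded cells.

That misleads only when the conclusion rests on what the added protein contributes. Yours rests on a comparison with reporter alone, where there are no dendritic cells to raise the baseline. GFP induced by either source of Ro60 shows that the batch responds. Run it as written, with 50,000 of each cell type, and ship if GFP rises clearly above reporter alone.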